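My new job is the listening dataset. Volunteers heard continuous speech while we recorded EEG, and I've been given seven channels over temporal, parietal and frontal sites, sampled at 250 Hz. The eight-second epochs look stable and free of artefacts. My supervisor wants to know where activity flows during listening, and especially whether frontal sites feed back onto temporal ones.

What would go wrong if I just ran partial directed coherence (PDC)? It rests on a linear model, so I might expect it simply to overlook nonlinear links. The larger danger is that a few of them can produce a crowded, false network. Possibly the model borrows other channels as stand-ins for inputs it can't express. Phase shuffling breaks those relationships too, making them look significant. My frontal feedback arrow could therefore arise from nonlinearity somewhere else entirely.

So besides PDC with 100 or more surrogates, I need partial mutual information on mixed embedding (PMIME). It picks out past values that add information about each channel's future without assuming linearity. I'll count each method's edges and see which coincide. A large PDC excess with little agreement means setting aside the full PDC result.

I can't treat PMIME as ground truth, though. Speech-related coupling may occupy narrow bands, where it can do badly. Coupling that is also nonlinear would leave the question open.

Not every lab sees the same behaviour. I'll simulate known linear, quadratic and band-limited networks with our epoch length and spectra, then count each method's mistakes.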